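A band in a mutant's "blank" immunoblot lane is easily dismissed as antibody cross-reaction. But a splice-site mutant that lacks a protein in one cell type can make it in another. Its coding sequence is intact, and some RNA is possibly still spliced into a usable message.

Obstructing a gene leaves open the chance of expression, which deleting it does not.

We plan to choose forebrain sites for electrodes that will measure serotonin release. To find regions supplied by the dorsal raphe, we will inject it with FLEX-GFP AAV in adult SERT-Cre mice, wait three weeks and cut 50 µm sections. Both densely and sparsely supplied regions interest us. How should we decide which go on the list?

The reporter is another intact coding sequence behind an obstacle. Its inverted orientation corresponds to the faulty splice site, and GFP made without Cre to the unexpected band. Non-serotonergic neurons outnumber serotonergic ones here about two to one, so there are many chances for escape. Their axons could earn a region an electrode that it doesn't merit.

The remedies differ, however. A deletion lane can settle what a band is, whereas Cre-negative mice reveal leak without identifying any fiber in an experimental animal.

Checking cell bodies is also insufficient. With lox-stop-lox vectors, roughly 1–10% of labeled ascending axons can be non-serotonergic despite a largely specific injection site, and FLEX leaks too, by a less certain amount. Find candidate regions in one series stained for GFP with nickel-enhanced DAB. Stain the adjacent series for GFP, serotonin transporter and serotonin, and take 63× confocal stacks of every candidate. List a region only when either marker runs along its GFP fibers from plane to plane.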